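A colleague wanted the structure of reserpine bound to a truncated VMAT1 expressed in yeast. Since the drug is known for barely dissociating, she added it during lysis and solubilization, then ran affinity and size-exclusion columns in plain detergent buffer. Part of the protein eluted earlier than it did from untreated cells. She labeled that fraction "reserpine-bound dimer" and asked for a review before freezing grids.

Neither half of that label is established. Reserpine's persistence in energized membranes may not carry over to detergent, so the site could be empty. Incubate the purified protein with 100 µM reserpine, in molar excess, for two hours on ice. A proton gradient speeds binding, but binding can occur without one. The earlier peak could be transporter attached to a yeast complex, so run a gel and search mass spectrometry data against yeast proteins. Results differ between labs, so compare pocket density from grids made with and without this dose.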